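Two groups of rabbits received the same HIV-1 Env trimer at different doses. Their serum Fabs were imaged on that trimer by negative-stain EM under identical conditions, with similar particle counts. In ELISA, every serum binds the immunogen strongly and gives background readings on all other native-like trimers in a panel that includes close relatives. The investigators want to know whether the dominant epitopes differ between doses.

A Fab produces recognizable density when it occupies enough intact particles. Abundant, tightly binding antibodies meet that requirement most readily, so the observed set M is a subset of the full repertoire, weighted toward dominant responses.

When sera cross-react, a related trimer can reveal a further set H, including conserved gp41 responses missed on the immunogen. An inventory then requires the union M ∪ H. That gain depends on antibodies binding the second trimer.

Here, even close relatives give only background binding. H should therefore be essentially empty, and M ∪ H reduces to M. The question also concerns dominant responses, which the existing maps are suited to show.

Proceed with the matched data. Assign each Fab density to an epitope, record disassembly, and score every rabbit. For each site and dose, calculate f = k/n, where k is the number of rabbits showing that site and n is the number mapped. Compare these fractions with their uncertainty, treating the animal as the unit. Describe unseen sites as not detected with this probe.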